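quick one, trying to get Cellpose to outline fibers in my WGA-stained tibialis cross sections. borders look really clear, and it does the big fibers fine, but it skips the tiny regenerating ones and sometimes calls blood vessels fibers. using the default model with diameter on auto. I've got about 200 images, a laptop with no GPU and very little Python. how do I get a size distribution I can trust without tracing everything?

Fine-tune the model in the Cellpose GUI, which needs no coding. Auto diameter is probably favoring your big fibers.

1. Use Cellpose 3 with cyto3, since version 4 is slow without a GPU.
2. Try a manual diameter around half to two thirds of the automatic estimate, checking that big fibers don't split.
3. Fully correct about ten crops spanning your groups, adding tiny fibers and deleting vessels, then train.
4. Compare counts and size histograms against five hand-corrected images excluded from training. If small fibers are still missed, add more examples.
5. Batch overnight with fixed settings, or use Colab's GPU.
6. Measure minimum Feret diameter in Fiji with LabelsToROIs, excluding edge fibers, and summarize per animal.

Delete leftover vessels manually, because a size cutoff would also remove regenerating fibers.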